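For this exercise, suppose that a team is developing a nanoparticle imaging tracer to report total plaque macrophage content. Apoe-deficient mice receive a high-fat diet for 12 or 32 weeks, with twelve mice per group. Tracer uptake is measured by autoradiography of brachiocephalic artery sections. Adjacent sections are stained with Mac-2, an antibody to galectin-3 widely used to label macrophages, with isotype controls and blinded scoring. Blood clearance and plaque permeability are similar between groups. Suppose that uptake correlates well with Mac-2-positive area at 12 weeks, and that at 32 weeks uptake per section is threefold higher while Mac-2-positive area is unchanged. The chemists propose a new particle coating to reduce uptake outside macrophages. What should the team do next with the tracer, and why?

A new coating makes sense if the extra uptake lies outside macrophages, but all I actually have is two measurements that disagree in older plaques. Could more tracer simply be arriving? Clearance and permeability are similar, so that is unlikely. Could the staining be sloppy? Isotype controls and blinding deal with nonspecific antibody binding and scorer bias, and with twelve mice per group I doubt that a threefold gap is noise.

Those controls do not tell me whether Mac-2 still finds every macrophage. I know it as a marker originally defined on inflammatory, elicited macrophages, and it works well on the foam cells of early lesions. For its area to track total content, the fraction of macrophages expressing galectin-3 has to stay roughly constant. The agreement at 12 weeks cannot establish that at 32 weeks. Experiments suggest, on limited evidence, that macrophage states diversify as lesions age, and that galectin-3 varies with state and can be secreted or cleaved. Older plaques could hold many macrophages that stain weakly or not at all.

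Smooth muscle cells can also acquire galectin-3. Alone, that would inflate the stained area, which is the wrong direction to explain this gap, although it further weakens the reference. Trapping in the necrotic core does fit the direction, so the chemists could be right. But a tracer correctly reporting macrophages that Mac-2 misses would give the same result, and tuning it to match the stain could destroy the very property the team wants.

I can separate these readings by asking what lies under the tracer in Mac-2-negative regions. Missed macrophages would appear as nucleated cells carrying CD68 together with the leukocyte marker CD45, which matters because smooth muscle cells can express CD68 too. Off-target uptake would sit over debris or other cells. I lean toward an undercount, though only moderately.

I would keep the current coating and count macrophages with those independent markers on adjacent sections at both ages, aligned to the autoradiographs. Reformulation is justified only if the excess signal proves to lie outside those cells.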